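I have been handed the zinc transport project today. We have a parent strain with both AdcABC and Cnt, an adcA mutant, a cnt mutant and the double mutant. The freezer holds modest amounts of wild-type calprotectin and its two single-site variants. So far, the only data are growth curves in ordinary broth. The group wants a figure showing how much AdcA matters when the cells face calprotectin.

My first instinct is to reach for the zinc-only variant, since this is a zinc question. But what would the mutant experience? It relies on staphylopine, which binds several metals, and the variant leaves manganese and ferrous iron free. Those appear to interfere with that route. Despite binding half as much zinc, the variant could give me a defect that native protein would not. Wild-type protein has to be my main series.

I will keep the medium at 38% tryptic soy broth in buffer, with about 2 mM calcium and 1 µM each of added manganese and zinc. I must resist topping up manganese for specificity, since that could bring the same trouble back.

My doses should run from harmless to strongly inhibitory for the parent. After subtracting blanks, I will get each strain's R by dividing its density with protein by its density without. The figure will show 1 − R(mutant)/R(parent), with every protein and dose kept separate.

What if the adcA mutant matches the parent? Then I need the other two mutants. If the double grows worse than either single, the routes overlap.

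With leftover protein, I will compare the two variants at equal concentration, which matches their nominal zinc capacity. A defect confined to the zinc-only variant would point to the freed metals. It would tell me that AdcA matters when those metals remain available, which deserves its own panel.

To probe the cause, I can titrate manganese and iron separately, holding zinc and protein fixed, and look for a widening defect. I should be cautious here. The evidence for this pattern is slim, the responsible metal is unidentified, and these metals may harm zinc-starved cells in other ways. Adding them without calprotectin may not reproduce the effect at all. I will have to measure its size in our strain.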